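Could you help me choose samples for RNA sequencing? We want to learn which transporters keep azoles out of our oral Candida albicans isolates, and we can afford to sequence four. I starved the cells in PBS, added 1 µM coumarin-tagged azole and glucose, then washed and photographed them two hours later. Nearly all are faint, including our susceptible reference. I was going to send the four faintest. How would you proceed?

Redo the imaging before choosing. Buffer loading suits rhodamine 6G, but it can leave even susceptible cells unlabeled by this azole, despite glucose, so your ranking may be noise.

Dilute overnight cultures 1:50 into YPAD, shake for two hours at 30 °C, then add 1 µM probe for two more. Save PBS for washing and mounting. Sample along the way, because prolonged exposure to this active drug can boost its own entry, probably through membrane damage. Shortlist dark isolates only if your reference lights up, and confirm their efflux with rhodamine before sequencing.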